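Staining smooth muscle in mouse prostate is meant to reveal where a tumour has escaped its gland. In MYC-driven tumours, however, the muscle sheath vanishes before invasion. Count every bare gland and you overcount cancers. A firm call requires complete loss of the gland's basal lining, plus infiltration of surrounding tissue.

Now take membrane vesicles built to make ATP. Add the detergent-purified enzyme ETF:QO after assembly, and electrons flow nicely while ATP synthesis suffers, probably because protons leak out. Oxygen consumption would tell you that all is well.

The mechanisms are unrelated, but each observer sees one event and takes the next on trust.

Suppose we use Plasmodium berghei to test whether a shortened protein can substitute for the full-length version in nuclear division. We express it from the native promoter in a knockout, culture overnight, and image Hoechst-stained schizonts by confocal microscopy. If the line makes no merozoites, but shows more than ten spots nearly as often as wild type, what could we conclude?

Once again, what we see comes earlier than what we want to claim, and anything failing in between gets scored as success. Separated DNA is our bare gland, or our oxygen uptake. Divided nuclei are our invasion, or our ATP. This parasite moves chromosomes apart inside an intact envelope, and its last nuclear division comes with segmentation. We could credit the short protein with a rescue it never achieved.

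So conclude only that chromosomes segregate, because those foci may sit together in undivided nuclei. Count Giemsa nuclei and Hoechst foci separately in the test line, knockout and wild type, using 100 schizonts per stain in each of three experiments. If the test line seldom exceeds ten by Giemsa, its final division probably fails. Unlike an ATP assay, though, Giemsa doesn't measure the endpoint directly, since crowded nuclei can blur together. Report both counts, and image the envelope before claiming rescue.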